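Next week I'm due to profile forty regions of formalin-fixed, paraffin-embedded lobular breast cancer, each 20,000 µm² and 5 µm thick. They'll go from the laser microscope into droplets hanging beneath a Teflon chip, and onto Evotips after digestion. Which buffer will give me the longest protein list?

I'll use 25 mM triethylammonium bicarbonate and skip the usual dodecyl maltoside (DDM), in the enzyme mix too. Although it's meant to prevent losses, in this setup it reduces protein and peptide identifications, even at 0.02%, and more is worse. Results vary by lab, so I'll check within one batch, using five matched regions with 0.02% and five without, and searching each set alone. If DDM brings no gain larger than the replicate spread, all forty regions get plain buffer.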